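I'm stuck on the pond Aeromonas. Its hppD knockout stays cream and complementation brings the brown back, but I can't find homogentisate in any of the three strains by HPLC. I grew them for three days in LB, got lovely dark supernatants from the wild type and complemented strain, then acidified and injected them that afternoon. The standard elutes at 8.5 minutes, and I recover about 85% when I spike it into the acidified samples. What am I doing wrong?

You're most likely just sampling too late. Homogentisate oxidises and polymerises into the pigment, especially as LB turns alkaline. In Aeromonas it tends to peak around the first visible browning and can be mostly gone half a day later, while the colour is still deepening, so a dark three-day supernatant may have none left. The knockout shouldn't make any, and your 85% recovery says the method works from acidification onwards. Your genetics already points strongly to pyomelanin.

For the next run, I'd do this:

1. Grow all three strains in LB with about 1 g/L added tyrosine to boost production, alongside an uninoculated control. Dissolve the tyrosine in a little dilute NaOH first and readjust the medium's pH.

2. Sample every four to six hours from late exponential phase until browning is well under way, recording pH and supernatant A400. Go by colour, since the hour varies with strain and conditions. If you can run only one sample per strain, take it at the first hint of brown, and harvest the knockout alongside the wild type. Two sets of flasks started 12 hours apart will spare you the night shift.

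3. Spin each sample cold and acidify immediately to pH 2 to 3, then spin again. Inject that day or freeze at −80 °C.

4. Read at about 290 nm and confirm any 8.5 minute peak by co-injection. You want it to rise and fall in the wild type and complemented strain, and stay absent from the knockout.

For a quick check, spike homogentisate into unacidified three-day supernatant, shake it at growth temperature, and acidify portions at zero, one and four hours. A shrinking peak shows that it couldn't have survived in your cultures, which your existing spike doesn't test.

If the time course is blank too, it is probably oxidising as fast as it appears. Buffer the medium near pH 6.5 with 50 to 100 mM MES, or shake washed cells for a few hours in that buffer with 1 to 2 mM tyrosine, which also gives cleaner chromatograms. Should the level still be too low for UV, extract the acidified supernatant with ethyl acetate and concentrate it tenfold, or borrow some LC-MS time.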